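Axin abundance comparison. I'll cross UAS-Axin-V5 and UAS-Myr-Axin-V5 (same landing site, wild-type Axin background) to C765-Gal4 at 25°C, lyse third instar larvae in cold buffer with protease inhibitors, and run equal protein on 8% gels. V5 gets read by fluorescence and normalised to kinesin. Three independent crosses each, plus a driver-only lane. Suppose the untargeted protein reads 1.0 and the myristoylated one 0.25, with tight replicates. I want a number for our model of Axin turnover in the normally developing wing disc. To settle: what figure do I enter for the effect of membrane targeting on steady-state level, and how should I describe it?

If 0.25 proved wrong despite tight replicates, even kinesin and a blank driver-only lane, the fault would probably lie in the tissue producing the V5 signal, which none of those controls examines.

One possibility is that transgenic Axin, added to the native protein, inhibits Wingless signalling. That could alter Axin turnover or shrink the expressing tissue. However, wing development tolerates a severalfold rise in Axin, C765 is a relatively mild driver, and the added protein remains subject to degradation. Tissue loss alone would require the myristoylated line to lose about three quarters of its expressing cells, which would be conspicuous. Serious distortion is unlikely here, and normal adult wings from the same crosses would support that judgement.

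The other unseen step is lysis of whole larvae. Kinesin reports total larval material, while V5 comes from every tissue where the driver is active. Both constructs share the driver and landing site, so the expression pattern largely cancels. To mislead, another tissue, such as salivary gland, would have to supply much of the signal and also respond differently to Axin targeting. This could shift the exact ratio, but the degradation machinery is widely shared, so it is unlikely to create the whole fourfold effect. Dissected discs would refine the figure if the model proves sensitive to it.

The figure to enter is 0.25, with the uncertainty from the three crosses. It should be described as the steady-state abundance of myristoylated relative to untargeted Axin-V5, a 75% reduction, measured in whole third instar larvae under C765-Gal4 at 25°C with endogenous Axin present, and used as an estimate for the disc. It corresponds to fourfold faster degradation only if synthesis is equal and decay is first order, which should be stated as model assumptions.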